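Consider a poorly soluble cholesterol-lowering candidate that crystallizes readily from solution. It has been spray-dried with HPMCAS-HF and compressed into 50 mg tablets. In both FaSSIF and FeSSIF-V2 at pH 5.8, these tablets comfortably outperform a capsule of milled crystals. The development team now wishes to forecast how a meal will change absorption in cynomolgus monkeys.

The forecast must cover the animal's fed intestinal range, reportedly about pH 5–6. A polymer that releases well at 5.8 may scarcely dissolve at 5.5, leaving the drug to crystallize in a soaked matrix.

Make otherwise identical batches of FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, retaining FaSSIF for comparison. Determine crystalline solubility (Cs) in each. Stir tablets and control capsules separately, in triplicate, at 75 rpm for five hours, with a loading of at least 2Cs. Convert dissolved concentrations to S = C/Cs. Run a separate set after gastric exposure, and inspect all residues by microscopy or diffraction.

The two acidic media matter most. When S fails to rise appreciably above 1 there, and the capsule is indifferent to pH, forecast that food may reduce exposure and postpone the peak by many hours. Crystalline residue reinforces this conclusion, since later dissolution of the polymer cannot restore the amorphous drug.

This interpretation has limited animal support. Verify it by dosing both products fed and fasted, sampling overnight and through 48 hours.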